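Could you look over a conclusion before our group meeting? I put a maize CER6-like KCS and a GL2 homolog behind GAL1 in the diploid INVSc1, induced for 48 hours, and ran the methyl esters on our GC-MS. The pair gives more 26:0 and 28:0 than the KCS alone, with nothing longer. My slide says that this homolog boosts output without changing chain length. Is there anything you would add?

Hold that conclusion, because GAL1 induction can make a maize pair that extends chains look as though it only raises output. Move both genes behind GPD on high-copy plasmids, keep your diploid, and grow it in selective glucose medium for 72 hours at 30°C. Change promoter, sugar and time together, since the decisive factor is unknown. Check trace detection with a standard, then look for 30:0 absent from empty-vector and both single-gene controls. Repeat in another wild-type diploid. For now, your slide should list your conditions and say they may hide extension.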